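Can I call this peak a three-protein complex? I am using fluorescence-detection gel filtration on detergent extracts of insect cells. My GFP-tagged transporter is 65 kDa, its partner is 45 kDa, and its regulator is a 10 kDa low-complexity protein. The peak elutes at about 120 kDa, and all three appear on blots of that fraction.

Your low-complexity regulator stands out. If disordered, it could make the real trio elute earlier while its self-oligomers overlap your peak. Detergent and lipid could even put the transporter there alone, so the arithmetic settles little. As with native gels, run each purified component across several dilutions, then verified reconstituted combinations, and blot all fractions. Spike transporter standards into extract, or match its detergent and lipid, before rejecting any. Favor whichever candidates co-elute with your peak. Other groups' findings are mixed, so see what your column actually does.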